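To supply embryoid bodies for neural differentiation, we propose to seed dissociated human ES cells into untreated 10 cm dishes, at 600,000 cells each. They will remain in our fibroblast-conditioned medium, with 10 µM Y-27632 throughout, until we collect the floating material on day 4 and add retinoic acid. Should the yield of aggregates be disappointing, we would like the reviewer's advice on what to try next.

Reviewer's response: The applicants keep a protective additive present for the whole period in which the cells must assemble. An additive chosen for one benefit still has all its other effects, and if its target helps cells hold together, it can preserve them while preventing the structure that is wanted.

Y-27632 inhibits ROCK, which sustains the myosin II activity needed at these cells' junctions. It also permits attachment, by an unresolved mechanism, and conditioned medium probably contributes attachment factors. A nearly empty harvest would look like poor survival. It might prompt a higher dose, while healthy cells were being thrown away with the dishes.

At this low density, in conditioned medium with continuous 10 µM inhibitor, human ES cells attach to untreated polystyrene and keep self-renewing, largely as individuals. The first response to a poor yield should therefore be to focus on the dish floor and look for compact, separate cells with large nuclei. Simply withdrawing the drug leaves the culture sparse and in a maintenance medium. I recommend changing all three conditions, preferably from the outset: keep the untreated dishes, but use unconditioned medium, omit Y-27632, and seed about ten million cells per 10 cm dish as small clumps, since single cells survive poorly without the drug.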